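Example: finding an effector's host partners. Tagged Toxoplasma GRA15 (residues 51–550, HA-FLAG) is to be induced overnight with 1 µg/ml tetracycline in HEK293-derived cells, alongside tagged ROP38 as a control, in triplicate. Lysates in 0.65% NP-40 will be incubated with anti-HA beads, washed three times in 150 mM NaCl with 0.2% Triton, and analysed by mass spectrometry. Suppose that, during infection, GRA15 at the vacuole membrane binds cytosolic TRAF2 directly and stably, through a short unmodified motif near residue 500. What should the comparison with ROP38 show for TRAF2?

The construct spans residues 51–550, so it keeps the motif near residue 500, but it will be made by the host cell instead of being delivered to the vacuole membrane. Overexpressed protein in a different location can collect partners that it would never meet during infection. For this to change the TRAF2 result, however, binding would have to depend on the vacuole or a parasite modification, or the two proteins would have to be kept apart. Here the interaction is direct, the motif needs no modification, and both proteins should have access to the cytosol. Any extra partners would lengthen the candidate list without making TRAF2 a false hit.

The biochemistry is also suitable. HEK293 cells express TRAF2, and a stable interaction should survive 0.65% NP-40 and three washes at physiological salt with 0.2% Triton. ROP38 controls for proteins that stick to the beads or tag, and for general effects of induction.

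TRAF2 should therefore be clearly enriched with GRA15 in all three replicates, with multiple unique peptides, and be absent or near background with ROP38. Proteins that associate with TRAF2, such as cIAP1, may come down with it. The enrichment would correctly identify TRAF2 as a GRA15 partner.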